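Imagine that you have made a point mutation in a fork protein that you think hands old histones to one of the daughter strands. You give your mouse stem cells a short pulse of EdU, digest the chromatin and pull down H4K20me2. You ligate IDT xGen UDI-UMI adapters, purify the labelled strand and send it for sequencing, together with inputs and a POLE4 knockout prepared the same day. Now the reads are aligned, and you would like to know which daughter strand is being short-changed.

Most of you would sketch a Y-adapter, conclude that read 1 matches the new strand, and calculate forward minus reverse over the total. You would get a handsome curve of exactly the right height, and you could build your whole model on the wrong strand.

The reason is the adapter. In SCAR-seq, xGen UDI-UMI libraries are reported to give you the complement of the nascent strand. If we call the forward read 1 signal F and the reverse signal R, your nascent forward fragments are sitting in R. So write this down: **the score is (R − F)/(R + F)**. Look through your code before you change it, because if somebody has already swapped the strands, a second swap undoes the repair.

The rest is routine. Start with counts per million for each strand in 1 kb windows, and average across 30 neighbours on each side. Take away the matching stranded input, and turn anything negative into zero. Throw out windows where neither strand reaches 0.3 counts per million. Then compute the score and average it around initiation zones taken from Okazaki fragment sequencing. Below zero on the left and above zero on the right means leading bias, and the opposite means lagging.

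Should you take my word for the sign? You shouldn't, because it rests on a methods note that cites the manufacturer and offers no mechanism. Your replicates can't help, since they would all be wrong together, and a symmetric wild type looks the same either way up. This is where your POLE4 knockout earns its place. Its H4K20me2 is known to favour the lagging strand moderately. Run it through the same code, and if it comes out leading, your sign is inverted. Only when that control points the right way should you look at your new mutant.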